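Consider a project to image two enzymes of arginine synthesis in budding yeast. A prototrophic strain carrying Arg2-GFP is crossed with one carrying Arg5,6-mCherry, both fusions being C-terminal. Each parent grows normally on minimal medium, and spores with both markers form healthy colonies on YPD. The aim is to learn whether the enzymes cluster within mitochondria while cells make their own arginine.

These individually harmless tags can together cause arginine auxotrophy, which YPD conceals. Cleavage of Arg5,6 should leave Arg2's partner, the kinase, untagged, but known contacts cannot establish what a whole assembly tolerates. Assume an arginine requirement until you have tested the pair.

Spot tenfold dilutions of washed untagged, single-tagged and double-tagged cells on YPD, minimal medium, and minimal medium with 1 mM arginine. If only the double needs arginine, image the parents separately, or change a tag and retest. Repeat in every genotype, since mutations can alter which pair fails.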